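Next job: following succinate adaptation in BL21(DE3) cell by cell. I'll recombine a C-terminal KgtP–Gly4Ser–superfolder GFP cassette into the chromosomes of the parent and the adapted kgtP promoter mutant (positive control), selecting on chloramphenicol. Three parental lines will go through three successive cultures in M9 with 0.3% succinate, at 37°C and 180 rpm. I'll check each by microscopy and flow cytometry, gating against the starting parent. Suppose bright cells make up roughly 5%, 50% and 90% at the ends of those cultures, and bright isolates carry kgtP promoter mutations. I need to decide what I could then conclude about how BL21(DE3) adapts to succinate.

A parental cell entering succinate medium has abundant carbon outside but imports it poorly, so it grows slowly. A cell whose promoter mutation raises KgtP production can import more, divide sooner and pass both the advantage and the brightness to its descendants. Each transfer then carries a larger share of that lineage.

That cell must use a tagged transporter, which might work less well. However, KgtP's C-terminus is expected to face the cytoplasm, where superfolder GFP on a flexible linker should fold well. If the tag abolished transport, making more fusion protein would offer no evident benefit, and bright promoter mutants would hardly rise to 90%. Partial impairment could alter the pace, but would not overturn the identity of the selected route. Comparing growth of the tagged and untagged mutant would show how closely the timing carries over.

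The cell also experiences a change of carbon source and, late in each culture, slowing growth. Either could raise its fluorescence without mutation, through regulation or reduced dilution of stable GFP. Yet such responses should shift most cells within each culture, including the first. They poorly explain a bright minority expanding over successive passages and yielding isolates with promoter mutations. A short wait before cytometry will change little, because mature GFP is stable, and microscopy can confirm that bright events are single cells with membrane fluorescence.

The supported conclusion is that, under these conditions, BL21(DE3) adapts mainly through selection of heritable kgtP promoter mutants with increased KgtP, which rise from a minority to dominate by the third culture. Uniform physiological acclimation does not explain that pattern, and increased succinate uptake through KgtP is the likely mechanism. The percentages describe enrichment, so they do not give a mutation rate or show whether the first mutants arose before exposure, and rarer routes may remain among the dim cells.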